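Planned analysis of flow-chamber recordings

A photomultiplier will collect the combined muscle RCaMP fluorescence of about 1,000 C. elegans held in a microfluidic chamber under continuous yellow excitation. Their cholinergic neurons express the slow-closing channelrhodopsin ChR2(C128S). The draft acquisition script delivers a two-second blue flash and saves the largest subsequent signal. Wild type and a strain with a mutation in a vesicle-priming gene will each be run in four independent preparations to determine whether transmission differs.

The yellow excitation light closes ChR2(C128S), so a single flash will not provide lasting stimulation. That matters because priming mutants may reveal themselves only under prolonged demand. Their initial calcium maximum can match wild type, probably owing to heightened muscle excitability.

The script will therefore acquire a baseline, maintain blue light for 120 seconds, and save the entire time course. After the blue-light offset is subtracted, chambers of worms reared without retinal must show no response.

Every run will be expressed as a fraction of its own peak, N(t) = ΔF(t)/ΔF(peak). The endpoint is the average of this fraction in the final 30 seconds, which should be smaller in a fatiguing strain. We will display the mutant-minus-control curve and estimate the endpoint difference across preparations.

As neither the endpoint nor its timing is established for this chamber, pilot controls will set the final window, and new controls will verify it. Amplitude and rise time will be retained to detect feeble or sluggish responses that scaling disguises. Faster decline will be interpreted as fatigue without assigning a molecular cause.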